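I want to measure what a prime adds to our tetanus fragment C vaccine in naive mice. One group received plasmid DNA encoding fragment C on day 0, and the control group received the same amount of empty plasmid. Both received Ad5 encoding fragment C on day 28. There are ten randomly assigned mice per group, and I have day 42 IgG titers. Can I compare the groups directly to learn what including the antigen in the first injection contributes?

Yes, the direct comparison answers that question.

An empty-vector control causes trouble when the same adenovirus is used for both injections. The first exposure raises immunity to Ad5, which in mice usually weakens antibody and CD8 responses to an antigen that Ad5 delivers later. The control then sinks, and the prime looks more useful than it is. The size and even the direction of that effect differ between labs, so anyone using such a schedule should check it against a buffer-first group.

Your first injection was plasmid DNA. It contains no adenoviral particles, and both groups encountered Ad5 for the first time on day 28. Empty plasmid also matches the backbone and its innate stimulation, which is what you want when isolating the antigen's contribution.

Proceed with the standard analysis.

1. Confirm that the groups had the same Ad5 dose, route and bleed date, and that the ELISA plates shared a reference serum.
2. Convert each mouse's titer to log10. Combine technical replicates first, so that every animal supplies one value.
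3. Plot the individual values and look for samples outside the dilution range. Rerun those above it at higher dilutions. If several are below detection, use a method for censored data.
4. Subtract the empty-plasmid mean from the antigen-plasmid mean. Calculate a 95% confidence interval and a two-sided Welch's t test.
5. Raise 10 to the power of that difference and of each confidence limit. This gives the ratio of geometric mean titers and its interval.
6. Report the ratio as the effect of including fragment C in the DNA prime on IgG measured two weeks after the Ad5 boost.

An interval wholly above one supports a benefit, while a wide interval spanning one leaves the matter open. You need no additional group for this claim.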